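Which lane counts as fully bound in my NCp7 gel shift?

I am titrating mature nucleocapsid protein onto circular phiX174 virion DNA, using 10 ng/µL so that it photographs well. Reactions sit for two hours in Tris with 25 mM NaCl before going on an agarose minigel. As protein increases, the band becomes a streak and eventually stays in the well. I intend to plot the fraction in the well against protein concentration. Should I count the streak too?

Record both as aggregation, and keep them out of your binding curve. NCp7 can pull a single DNA circle into a particle so small that it outruns naked DNA, despite being heavier and less negatively charged. Streaks and well signal arise when particles join together. Your concentrated DNA, low salt, missing magnesium and long incubation all encourage that second process.

Start with concentration, because the protein-to-DNA ratio alone does not decide the outcome. Each ng/µL is about 3 µM nucleotide, so you are at 30 µM. Drop to 1 ng/µL and use a sensitive stain.

Next, change to 100 mM NaCl and 1 mM magnesium at pH 7.4, and incubate for 30 minutes at 37 °C. Ice would suppress fusion, but it would delay compaction too.

Then titrate across saturation, for example with 0, 0.075, 0.15, 0.3, 0.375 and 0.6 µM protein. Expect the band to move progressively further down until about one protein per 8–10 nucleotides, which is 0.3–0.375 µM here, and to smear beyond that.

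Replace the minigel with 25 cm of 1% agarose in 0.5× TBE. Give it 17–18 hours at 3 V/cm and stain after the run. Look for linear molecules in the protein-free lane, since they aggregate more readily and their band could be mistaken for a complex.

Now read above and below the free circle. A band ahead is bound and compacted, a discrete band behind suggests coating with little compaction, and trailing material suggests aggregates. An unmoved band shows only that no shift was detectable, so interpret it alongside the other lanes. The fastest discrete band is your best marker of near-saturation.

Finally, set up a streaking mixture again at the same ratio with both components more dilute. Signal should move into the fast band. Atomic force microscopy or light scattering can then confirm that you have individual compact particles.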